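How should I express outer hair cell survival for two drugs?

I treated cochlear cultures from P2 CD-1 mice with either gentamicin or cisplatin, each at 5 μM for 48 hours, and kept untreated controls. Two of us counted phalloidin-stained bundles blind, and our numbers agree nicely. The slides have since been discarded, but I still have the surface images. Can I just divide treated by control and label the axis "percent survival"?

Best answer: Dividing bundle counts is the customary calculation, but it credits you with a cell even where only the top remains. Cisplatin decapitates something like 7% of hair cells under such conditions, compared with around 2% for gentamicin. Two blinded observers will happily agree on the same remnants.

Your gentamicin ratio is thus a fair approximation of survival, while the cisplatin ratio probably runs a little high. Label the shared axis "bundles remaining (% of control)," and say in the legend that this may modestly overestimate survival after cisplatin. Resist subtracting 7%, as the evidence behind that number is too slight for a correction factor. Be wary of interpreting a small gap between the drugs.

Next time, co-stain for myosin VIIa and step through confocal slices to confirm that each bundle has a body of its own. Using only confirmed cells in all three groups, calculate 100 × treated mean / control mean. Compare matching regions individually, since gentamicin can spare a mid-apical stretch that cisplatin injures.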